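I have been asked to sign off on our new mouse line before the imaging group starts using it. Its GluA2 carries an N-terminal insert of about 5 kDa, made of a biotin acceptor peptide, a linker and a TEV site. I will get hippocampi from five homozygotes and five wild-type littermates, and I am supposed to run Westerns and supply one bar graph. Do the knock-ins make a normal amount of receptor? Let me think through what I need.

My first instinct is to load the lysates side by side, but that would mislead me. In knock-in brain, GluA2 with this insert runs as a smeared doublet and looks depleted. With the tag cut off, it gives one band at the wild-type level. So my bar graph has to come from TEV-cleaved samples. Whether the peptide or some modification on it weakens the signal is unsettled, but cutting works either way.

I need an antibody against a part of GluA2 that remains after the cut. I also have to keep SDS, iodoacetamide and heat out of the lysis step, since they would inactivate the protease.

I will divide all ten lysates in two, including the wild types, and give one half TEV and the other vehicle for 1 hour at 30°C. I'll try one part enzyme to fifty parts protein by mass, at pH 8 with 1 mM DTT. That is only a generic recipe, so it needs a pilot. Then I denature and run all four conditions on the same blot, within the linear range.

Before trusting any numbers, I want the cleaved knock-in to show a single band near wild-type size and no anti-tag signal, and I want the wild type unaffected by the enzyme. Otherwise I go back and fix the digest.

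I'll measure the entire band region, smear included, normalize to loading, and calculate knock-in/wild-type ratios with confidence intervals for both treatments. A shift beyond replicate scatter means the tag distorts my blot and I keep cleaving, though it won't tell me how. Two ratios tightly around one would let me use plain blots in future. A cleaved ratio that stays low could be a real loss, which I would follow up with 15F1 immunostaining.

Normal total receptor won't show that every molecule has a usable tag, so I'll save uncut lysate for that question. Today I order the TEV, and the cleaved ratio goes in the graph.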